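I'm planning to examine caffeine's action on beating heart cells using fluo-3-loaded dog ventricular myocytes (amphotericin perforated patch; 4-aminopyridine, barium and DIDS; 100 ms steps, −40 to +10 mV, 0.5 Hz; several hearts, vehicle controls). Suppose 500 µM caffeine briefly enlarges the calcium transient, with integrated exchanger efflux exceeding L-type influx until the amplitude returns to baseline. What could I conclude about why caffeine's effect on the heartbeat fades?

Let's follow the cell. Every two seconds it admits calcium, releases more from its store, and expels about as much as entered. Caffeine sensitises its ryanodine receptors, so the next release is larger and the exchanger expels more. Each such beat leaves the store poorer, until a larger fraction of a smaller store gives the original transient and the fluxes balance.

We might worry that fixed steps misrepresent a firing cell, whose action potential changes with calcium release. To sustain the enlargement, though, those changes would have to keep supplying extra calcium or restraining its exit. Modest waveform changes should mainly alter how many beats recovery takes. Could the cell simply be running down while we record? Perforated patch limits that, vehicle controls would reveal it, and rundown would not naturally stop at baseline just as the fluxes rebalance.

We can conclude that the enhancement fades because the larger transients drive net calcium loss, lowering sarcoplasmic reticulum content until it offsets the sensitisation. Caffeine need not have stopped acting. Summing the excess efflux estimates the loss, and washout should briefly shrink the transients while the store refills. This explains the fading boost to ventricular cell contraction, with heart rate being a separate question.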